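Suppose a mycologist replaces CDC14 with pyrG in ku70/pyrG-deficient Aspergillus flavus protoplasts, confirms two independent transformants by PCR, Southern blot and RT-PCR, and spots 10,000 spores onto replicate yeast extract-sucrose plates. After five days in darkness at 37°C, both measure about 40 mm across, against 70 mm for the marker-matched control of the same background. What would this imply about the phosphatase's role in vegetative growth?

The mutants reach about 57% of the control diameter, so the question is whether anything besides losing CDC14 could plausibly account for a 30 mm gap.

Protoplasting and transformation can introduce unintended mutations, and with a single isolate that would be a fair worry. Here, two independent transformants would each need a secondary change producing nearly the same large defect, while the control escaped it. The ku70 deficiency also suppresses ectopic integration, and the Southern blot, PCR and RT-PCR support a clean replacement. Those checks cannot exclude point mutations, but the agreement between isolates makes them an unlikely explanation.

Both mutants do share pyrG at the same locus, where weak expression could limit pyrimidine supply. However, the control is marker matched, the transformants expressed enough pyrG to be selected, and yeast extract supplies some pyrimidines. The marker would have to perform very poorly to cost this much growth, and nothing here suggests that it does.

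Colony diameter also includes the time taken to germinate. The control averages roughly 14 mm per day, so a delay alone would have to last about two days, whereas germination normally takes hours. With 10,000 spores in the spot, a moderate loss of viability would likewise barely shift the colony edge. Slower outward growth of the mycelium is much the likelier explanation.

I would conclude that CDC14 is needed for normal vegetative growth, but is not essential for viability, under these conditions. Its loss reduces five-day colony diameter by about 43% on yeast extract-sucrose at 37°C. That fits a role in nuclear division or septation, although diameter alone does not identify the mechanism or measure biomass. Complementation would strengthen the attribution, and I would expect it to restore growth.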